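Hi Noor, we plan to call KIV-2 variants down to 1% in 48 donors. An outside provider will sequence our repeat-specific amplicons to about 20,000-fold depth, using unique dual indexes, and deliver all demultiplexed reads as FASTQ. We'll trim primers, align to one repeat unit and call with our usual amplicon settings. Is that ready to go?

Most people would ask about depth, but a 1% variant should have around 200 supporting reads. Outsourced data going onto a single unit also raises the question of who selected the reads, since later analysis inherits any earlier sorting. With exomes, a provider's genome alignment divides reads between KIV-2 and its neighbours, and realignment cannot repair the resulting losses and false variants.

That requires a genome alignment followed by extraction, and your plan contains neither. Your primers select the repeat, and every read reaches you unmapped, so no provider's aligner has a say.

Go ahead as planned. Trim the primers, align the delivered reads directly to the unit, and call with your established settings.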